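A synthetic chemist would naturally assume that a bulky base just mops up acid. Yet when iodine is used to couple a thiourea to a secondary amine, the base tetramethylpiperidine captures some of the reactive intermediate, and the yield drops. Any supposed bystander can do this if it takes something that the intended reaction needs.

Exercise

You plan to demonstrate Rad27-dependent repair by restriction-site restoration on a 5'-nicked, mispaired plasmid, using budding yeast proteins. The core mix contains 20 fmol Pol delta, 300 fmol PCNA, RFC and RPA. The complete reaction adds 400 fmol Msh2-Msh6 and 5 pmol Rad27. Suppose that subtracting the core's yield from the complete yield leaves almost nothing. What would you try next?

Solution

The subtraction assumes that added proteins leave the core's activity alone. But one of them binds something the core depends on, and sharing a fixed stock tends to cut the original user's output. PCNA corresponds to the intermediate, Pol delta to the amine, and Msh2-Msh6 to the base, though here competition remains unproven. You would be subtracting a background that has largely gone, and might discard good Rad27.

The chemist changes bases. You need Msh2-Msh6, so change the control. In slight molar excess over PCNA trimer, as here, Msh2-Msh6 almost eliminates strand displacement by Pol delta. This takes its PCNA interaction, but no mispair recognition. Run core plus Msh2-Msh6 without nuclease, expect a nearly empty product lane, and judge Rad27 by the recovery above it. Then compare band positions. The core's product has one fragment slowed by a flap, whereas mature repair gives both expected sizes, so report mature product separately from total cut DNA.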